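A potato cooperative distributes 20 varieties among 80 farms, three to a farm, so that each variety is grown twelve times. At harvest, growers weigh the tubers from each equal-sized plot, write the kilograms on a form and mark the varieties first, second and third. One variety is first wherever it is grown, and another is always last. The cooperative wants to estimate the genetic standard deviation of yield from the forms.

**Question 1. When do constant winners and losers distort an estimate of genetic spread?**

They do so when variety means must be inferred from ranks alone. With few or no upsets, the extreme varieties have huge variances, and a second stage weighted by inverse variance nearly ignores them. Genetic standard deviation then tends to be underestimated, especially at around twice the residual standard deviation or more, where over 100 farms per variety may be needed.

**Question 2. Does the cooperative face that difficulty?**

It does not, because the forms record kilograms. A weight shows how far ahead the winner finished even if it never lost. The best and worst varieties are therefore estimated about as precisely as the others, and they keep their influence on the result.

**Question 3. Which analysis should it run?**

It should fit the ordinary mixed model, yield = intercept + farm + variety + error, to the plot weights by REML, treating variety as random and retaining all 20 varieties. After routine residual checks, it can report the square root of the variety variance, in kilograms per plot, with a confidence interval.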